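A few misaligned bases in a ribosomal reference sequence can put a lake bacterium in the wrong genus. Changing the tree-building program won't expose the error, because every program receives the same alignment. The references themselves have to be realigned.

Similarly, a TMEM16A channel with a mutated calcium site may answer to neither calcium nor strontium, which bind in much the same way. It looks dead until given cadmium, which possibly acts elsewhere on the protein. In each example, the obvious cross-check preserves the source of error.

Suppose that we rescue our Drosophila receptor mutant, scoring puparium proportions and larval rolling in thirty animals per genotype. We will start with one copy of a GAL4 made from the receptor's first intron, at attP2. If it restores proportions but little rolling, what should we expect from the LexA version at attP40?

This cross-check also changes some parts and keeps another, whose faults will carry over. Swapping activators is like swapping programs or similar ions, while the intron remains. If it interferes, expect poor rolling again, perhaps worse. Missing cells would also give a second failure, so agreement cannot establish that explanation.

A gene's own enhancer fragment can itself disrupt one phenotype and obscure its rescue while another recovers fully. Before invoking other cells:

1. Score both traits in receptor-normal animals with one copy of each driver and no effector, against background-matched controls.
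2. Compare rescued mutants with these driver-only animals as well as wild type.
3. Choose a sparse driver from an unrelated locus, confirming that it overlaps the candidate neurons and is harmless alone.
4. Repeat the rescue with the same effector, omitting both intron drivers.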